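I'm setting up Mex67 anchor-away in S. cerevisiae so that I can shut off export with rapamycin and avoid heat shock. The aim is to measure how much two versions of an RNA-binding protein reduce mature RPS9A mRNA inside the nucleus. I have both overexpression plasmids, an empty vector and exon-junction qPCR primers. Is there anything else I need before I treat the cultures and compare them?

Best answer: Delete RRP6 in your anchor-away strain. Even without heat, RNA stuck in the nucleus may be consumed by the exosome, leaving so little in the control that both proteins seem ineffective. Collect cells after the earlier cytoplasmic pool has decayed, while empty vector still yields abundant mature RPS9A. For each protein, divide its SCR1-normalised spliced level by the vector's and subtract from one. I'm extrapolating from mex67-5, where experience already differs among labs, so first compare rapamycin-treated vector cells with and without RRP6 to see whether the deletion helps.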